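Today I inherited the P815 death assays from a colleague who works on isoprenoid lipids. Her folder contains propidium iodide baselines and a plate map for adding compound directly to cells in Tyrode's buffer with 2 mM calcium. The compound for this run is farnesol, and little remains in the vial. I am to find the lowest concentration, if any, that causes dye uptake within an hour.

Does the calcium matter for delivery? With farnesyl pyrophosphate, I would save lipid by allowing 10 minutes in calcium-free saline before adding CaCl₂, because that compound can precipitate with calcium. But my vial holds farnesol, a neutral alcohol with no pyrophosphate group to form a calcium salt. There is no such reason to delay anything. I'll follow her map, add the dilution series straight to cells in Tyrode's, and match the solvent across wells. Then I'll divide each trace by its baseline and look for the lowest dose reproducibly above vehicle.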